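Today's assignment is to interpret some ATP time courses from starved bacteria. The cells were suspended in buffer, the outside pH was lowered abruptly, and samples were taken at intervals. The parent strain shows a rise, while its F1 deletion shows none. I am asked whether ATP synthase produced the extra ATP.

A starved F1 deletion can lose substrate-level ATP production too, so its flat line cannot identify the parent's ATP source. A metabolically competent FO deletion may still respond to acid. I'll therefore run both deletions beside the parent, dividing every starved batch among acid, mock and 5 mM glucose. Only a mutant whose ATP rises normally on glucose can serve as background. I'll subtract its mock-corrected acid rise from the parent's as a provisional estimate, leaving any residual unexplained. If neither passes, I won't quantify the synthase's share.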